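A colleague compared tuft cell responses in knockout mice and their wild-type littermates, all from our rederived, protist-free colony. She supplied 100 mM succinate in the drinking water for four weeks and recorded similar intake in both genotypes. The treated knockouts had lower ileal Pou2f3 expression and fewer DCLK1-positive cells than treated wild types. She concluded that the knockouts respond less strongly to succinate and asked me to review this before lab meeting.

Her reading is sound. When Tritrichomonas supplies the stimulus, a weaker tuft response may reflect a smaller cecal population that fecal testing has missed, and cecal qPCR should come before any claim about the host. These mice carry no protists, however. Their stimulus came from the water, and the genotypes drank similar amounts, so there is no hidden difference in protist burden to look for. The transcripts and cell counts also agree. She should present the comparison as planned, as a reduced response to succinate in the knockouts.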